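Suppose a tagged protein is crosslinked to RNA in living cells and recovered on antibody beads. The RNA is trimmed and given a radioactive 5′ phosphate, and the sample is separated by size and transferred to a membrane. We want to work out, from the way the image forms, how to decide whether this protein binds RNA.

For each form of the protein, signal is roughly amount recovered × fraction crosslinked × labeling efficiency. A scarce, slower form can therefore light up while the main band stays blank, a pattern resting so far on one protein's unquantified gels. Hence, probe that membrane for the tag and score every form against untagged and no-UV controls. The last factor means blankness cannot prove inactivity. The first includes fragments created after lysis, so compare immediate denaturation with progressively older lysate, especially for faster bands. Report a candidate subpopulation only when a tagged form has UV-dependent label and exists on immediate denaturation.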